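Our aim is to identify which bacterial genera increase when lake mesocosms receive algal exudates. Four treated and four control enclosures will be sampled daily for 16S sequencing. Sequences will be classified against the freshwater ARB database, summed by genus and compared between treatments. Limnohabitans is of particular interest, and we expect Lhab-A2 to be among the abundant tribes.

Lhab-A2 will be analysed as Comamonadaceae under its tribe label. In one database version it combines a Limnohabitans lineage, LimD, with GKS16, a Polaromonas relative, so even with perfect matches a GKS16 response could be credited to Limnohabitans.

For genus-level claims, a workable route is to realign our sequences together with the tribe's references and named Limnohabitans, Polaromonas, Rhodoferax and Curvibacter, then check their lineage in a bootstrapped tree. Resolution with short amplicons is uncertain. Only sequences well supported as LimD will move from Lhab-A2 into the Limnohabitans response.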